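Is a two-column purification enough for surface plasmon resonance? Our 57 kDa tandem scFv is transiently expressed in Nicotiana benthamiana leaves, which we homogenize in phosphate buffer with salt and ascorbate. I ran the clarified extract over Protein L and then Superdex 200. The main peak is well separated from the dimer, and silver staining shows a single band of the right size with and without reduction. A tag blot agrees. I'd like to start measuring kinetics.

Two columns are enough on that evidence, so go ahead with the monomer fractions.

This workflow can mislead people whose starting material contains bovine serum or plasma. Although Protein L is listed as not binding cattle antibodies, their eluates may hold IgG, complexes of albumin with product, and kappa chains of around 50 kDa that follow the monomer through sizing. They can clear most of the IgG with Protein G, collecting the Fc-free fragment unbound, and must still check fractions for the rest.

You started from leaves ground in a simple buffer. The plant has no antibodies or serum albumin of its own, and you added none during extraction. There is therefore no reason to buy Protein G resin or a bovine IgG ELISA, and you can read your gels and blot at face value.

Combine the central fractions of the main peak, exchange them into your running buffer and determine the concentration. Use the material fresh if you can, because dimers formed during storage can distort binding kinetics.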